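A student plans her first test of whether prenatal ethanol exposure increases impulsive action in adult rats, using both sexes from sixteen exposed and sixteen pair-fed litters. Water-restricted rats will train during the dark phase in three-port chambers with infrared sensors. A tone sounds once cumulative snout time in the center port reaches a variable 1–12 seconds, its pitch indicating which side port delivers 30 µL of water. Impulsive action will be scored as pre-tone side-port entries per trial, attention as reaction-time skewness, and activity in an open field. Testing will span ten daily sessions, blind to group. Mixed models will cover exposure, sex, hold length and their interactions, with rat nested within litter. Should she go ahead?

A failure to wait has to pass through several steps before it reaches her score. The rat must withdraw from the center port, move to a side port and break that beam before the tone. Because center time is cumulative, it can also pull out, return and carry on with no progress lost. A rat that does this six times scores zero, just like one that holds perfectly still. If ethanol mainly fragments holding, she could miss a real deficit in restraint.

The same rule affects the entries she does count. The clock pauses whenever the snout is out, so a nominal six-second hold could take far longer for a restless rat, giving it more opportunity to visit the side ports. Including programmed hold length in the model does not capture this. Extra entries could reflect more frequent withdrawals or a greater tendency to choose a side once out. Simply dividing by elapsed time would not settle it, since the entries themselves lengthen the trial.

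Other concerns look less serious. The open field gives some check on general hyperactivity, and pair-feeding addresses reduced maternal food intake. The variable hold makes the tone hard to anticipate, while nesting within litter handles the shared prenatal exposure. Reaction-time skewness cannot recover the missing withdrawals, however, because it describes only what happens after the tone.

She should go ahead with one change: timestamp every center-port exit and re-entry, and specify pre-tone withdrawals as an outcome alongside side entries, separating those followed by a direct return from those followed by a side visit. A minimum gap, fixed beforehand, would keep beam flicker from sniffing out of the count. I am fairly confident that the current score risks missing premature responses, though I cannot say whether ethanol will affect them.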